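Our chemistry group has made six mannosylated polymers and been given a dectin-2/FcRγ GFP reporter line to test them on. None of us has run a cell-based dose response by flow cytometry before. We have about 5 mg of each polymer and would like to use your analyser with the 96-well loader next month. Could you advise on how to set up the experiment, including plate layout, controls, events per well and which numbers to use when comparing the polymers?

I'd run an eight-point dose response for each polymer in duplicate, on three separate days. Book a pilot with one polymer and the controls first, to settle the range and instrument settings. Your 5 mg is plenty.

- Make 2 mg/mL stocks in sterile, endotoxin-free water or PBS and freeze aliquots. Start with threefold dilutions from 100 µg/mL final.
- Seed 50,000 cells per well in 200 µL final volume and stimulate for 16 to 20 hours.
- Give each polymer one row, from B to G, with untreated cells in column 2, ascending doses in 3 to 10 and wash buffer in 11. Fill the perimeter with PBS. Make a duplicate plate with the row order changed, and put controls on a third.
- Use plate-coated mannan or anti-dectin-2 as a positive control. Include vehicle, a mannose-free backbone and each polymer's top dose on reporter cells lacking dectin-2, which you should request now.
- Transfer cells to U-bottom plates, wash and resuspend in 150 µL PBS with 2% serum, 2 mM EDTA and a viability dye.
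- Collect 5,000 to 10,000 live single cells per well, with mixing and rinsing enabled. Allow about an hour per plate.

In the pilot, check whether untreated cells are brighter than those lacking dectin-2. Extra FcRγ can raise the baseline, probably by sensitising cells to their own glycans. If it's high, culture for 48 hours in 25 mM mannose, 25 mM galactose or plain medium, then mock stimulate for 16 hours. A drop with mannose alone supports that explanation. If the background blurs neighbouring doses, ask for a dectin-2 line without extra FcRγ. Keep free mannose out of the dose responses, since it competes with your polymers.

Set one GFP gate so that untreated cells lacking dectin-2 are about 1% positive, then fit percentage positive against log concentration with a four-parameter curve. Compare both EC50 and maximum response, treating each day as one replicate, and keep median GFP and the untreated baseline as supporting measures. Report concentrations by mass and as molar mannose, since chain length and loading can change the ranking. If a curve doesn't plateau, compare responses at a shared dose instead.

Soluble polymers can bind without clustering the receptor enough to signal, so include coated wells in the pilot. Coat overnight at about 10 µg/mL and wash before adding cells, remembering that polymers adsorb unequally. If both formats are negative, test whether they inhibit the response to coated mannan.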